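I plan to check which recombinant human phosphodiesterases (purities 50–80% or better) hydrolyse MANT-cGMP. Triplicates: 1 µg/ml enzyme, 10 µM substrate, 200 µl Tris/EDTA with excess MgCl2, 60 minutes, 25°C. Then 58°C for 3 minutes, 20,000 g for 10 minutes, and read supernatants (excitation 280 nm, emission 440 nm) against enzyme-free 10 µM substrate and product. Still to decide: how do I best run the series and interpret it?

I'll start with where the signal comes from. At 280 nm, excitation of MANT-cGMP depends partly on the guanine and its interaction with the label. Opening the cyclic phosphate changes that interaction, so I expect hydrolysis to lower fluorescence, with the two standards defining the usable range.

Could protein, missing from those standards, distort the comparison? At 1 µg/ml, a roughly 100 kDa enzyme is about 10 nM, or one molecule per thousand nucleotides. Even a tenfold brightening of bound dye would shift the total by only about 1%. Its absorbance is around 0.001, and tryptophan emits weakly at 440 nm, so I can dismiss this even if the spin leaves some protein behind.

I'm less sure that three minutes at 58°C kills every isoform. Surviving activity would lengthen the effective incubation and inflate a rate, but it wouldn't turn a non-substrate into a substrate. Prompt reading, followed by a later reread, would reveal it.

The impurities could include host phosphodiesterase, but that is likely to be a trace beside the overexpressed enzyme. I would worry only about weak positives, which I'd confirm with a family-selective inhibitor.

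So I'd run the series as planned, taking both standards through the same buffer, incubation, heating and spin. I'd include a half-and-half mixture to check linearity and supply relevant activators, particularly calcium and calmodulin for PDE1. The fraction hydrolysed is the substrate standard minus the sample, divided by the substrate standard minus the product standard. Each tube contains 2 nmol of substrate and 0.2 µg of protein, so complete conversion corresponds to about 0.17 µmol/min/mg. Near-complete conversion establishes hydrolysis but gives only a lower limit on rate, and I'd rank enzymes using shorter runs at low conversion, allowing for purity. I'd report a negative as no detectable hydrolysis once that preparation had proved active on its natural substrate.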